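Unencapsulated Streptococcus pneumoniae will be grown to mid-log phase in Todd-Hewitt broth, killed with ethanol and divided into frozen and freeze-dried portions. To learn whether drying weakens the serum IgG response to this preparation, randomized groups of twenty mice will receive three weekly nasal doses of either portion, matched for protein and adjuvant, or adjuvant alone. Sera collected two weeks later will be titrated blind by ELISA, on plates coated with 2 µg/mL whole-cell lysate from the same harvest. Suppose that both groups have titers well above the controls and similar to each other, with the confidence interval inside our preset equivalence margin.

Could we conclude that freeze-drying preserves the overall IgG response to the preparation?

Similar titers could mislead you if the plates were mostly detecting something other than antibody to the bacteria. Because the inoculum and coating share a harvest, carried-over broth is one candidate. However, Todd-Hewitt is largely digested peptides and other small molecules, which are poor immunogens and coat plates poorly beside bacterial protein. Nonspecific binding or general stimulation by the adjuvant would also appear in your adjuvant-only sera, and both immunized groups are well above those.

Drying might also damage a few fragile epitopes while antibodies to sturdy, abundant antigens hold the titer up. A lysate ELISA sums binding across many antigens, so it could miss that loss. This would matter for a claim about a particular protein or about protection, but the summed response is what you are asking about. Using one coating for both groups also gives them a common yardstick.

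A ceiling could hide a difference too. In the assay, titration deals with this, since a serum with half as much antibody reaches the endpoint at about half the dilution factor, even if the first wells saturate. In the mice, three adjuvanted doses might bring slightly different amounts of intact antigen to the same plateau. Yet the response to your regimen would then still be preserved, and you are not claiming equal potency at lower doses.

That leaves the chance that variable nasal delivery has blurred a real difference. Scatter between mice widens the confidence interval, which makes it harder to fit inside a preset margin. Your result would therefore be positive evidence of similarity, with randomization, matched doses and blind reading guarding against a bias that favors the dried portion.

So yes, with those results you could conclude that freeze-drying preserves the overall serum IgG response relative to the frozen preparation, within your margin and at the dose and schedule tested. I am confident that the design supports that reading, and you can go ahead as planned.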